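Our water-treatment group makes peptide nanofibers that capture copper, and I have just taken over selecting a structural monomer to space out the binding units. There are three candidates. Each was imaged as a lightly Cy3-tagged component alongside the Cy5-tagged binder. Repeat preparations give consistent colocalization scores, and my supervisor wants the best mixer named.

Consistency does not reassure me, because a label effect would repeat too. Light tagging can skew each pairing differently, though that is untested for our peptides. I will put Cy3 on the binder and Cy5 on the candidates, then compare score distributions. Reordering, or shifts rivaling the candidate gaps, disqualifies the image ranking.

My answer must come from untagged fibers. Does a blend's circular dichroism differ from the proportion-weighted pure signals? Do its monomers, followed separately by mass, approach matching deuteration rates? I will favor the candidate best supported on both counts.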